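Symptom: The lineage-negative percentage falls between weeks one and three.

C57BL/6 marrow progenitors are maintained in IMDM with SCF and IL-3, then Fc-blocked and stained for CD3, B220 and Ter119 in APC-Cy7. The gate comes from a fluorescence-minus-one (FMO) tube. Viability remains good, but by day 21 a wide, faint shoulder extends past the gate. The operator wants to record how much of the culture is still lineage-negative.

Likely cause: Mast cells have grown out and are binding antibody nonspecifically, even with Fc block. An FMO cannot reveal binding by antibodies it lacks, so its gate undercounts negative cells.

Remedy: Prepare a fully stained tube in which controls of matching isotype, fluorochrome and concentration replace the three lineage antibodies. Pretreat every tube with heparin alongside Fc block, using the lowest dose that brings isotype staining near the FMO without dimming fresh marrow positives. Gate above the isotype shoulder. The supporting evidence is qualitative, so check that the shoulder is mainly FcεRIα-positive and shrinks with heparin.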